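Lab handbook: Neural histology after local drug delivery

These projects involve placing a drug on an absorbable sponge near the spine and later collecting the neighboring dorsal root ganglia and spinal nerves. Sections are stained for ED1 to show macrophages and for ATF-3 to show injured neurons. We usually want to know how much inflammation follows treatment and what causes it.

Most people first compare drug with vehicle and, seeing ATF-3 in both, assign any shared macrophage rise to surgery. However, a vehicle-soaked collagen sponge can itself recruit macrophages, apparently without touching the tissue.

1. Run an identical operation with no sponge alongside the vehicle and drug groups. This matters most, because naive and contralateral tissue cannot separate operation from implant.
2. Collect around days 1, 3 and 7, since injury markers, inflammatory transcripts and macrophages emerge at different times.
3. Count ED1-positive cells per area in ganglion and nerve, because bulk CD68 mRNA can miss differences.
4. Subtract baseline from surgery alone, surgery alone from vehicle sponge, and vehicle sponge from drug sponge. These give the surgical, implant and added drug effects.
5. Interpret each stain separately, because surgery alone can produce equal ATF-3 with fewer macrophages.
6. Examine pain timing and inflammatory genes before claiming harm, since late macrophages may serve resorption or repair.

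The supporting evidence is thin, so measure the implant effect for each new product.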